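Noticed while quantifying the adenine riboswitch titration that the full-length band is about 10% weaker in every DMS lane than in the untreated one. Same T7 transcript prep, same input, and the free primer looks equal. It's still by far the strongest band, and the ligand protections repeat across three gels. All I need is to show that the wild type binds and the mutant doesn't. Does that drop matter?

No, that drop is what you should see. Every reverse transcriptase that stops at a methylated base is one that doesn't reach the end, so the DMS bands appear at the expense of the full-length product. Losing 10% corresponds to about 0.1 detectable modifications per molecule, meaning roughly 95% of the modified molecules carry only one. That is comfortably within single-hit conditions, so keep the DMS dose as it is.

Because the loss is similar in every DMS lane, it also won't explain protections that appear at particular bases as you add adenine. To finish the comparison, I would do the following:

1. Normalize each band to the total extended product in its lane, including full length, and subtract the equivalent value from the untreated lane. Use an unsaturated exposure, since the full-length band saturates first and would distort the scaling.
2. Compare each adenine lane with the DMS lane without ligand for the same construct. Include one or two bands that don't respond to adenine as internal references.
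3. Plot relative reactivity at the protected positions against adenine concentration for wild type and mutant, showing the values from all three gels. You don't need a fitted Kd for a yes or no answer.
4. For the figure, show both RNAs side by side with no DMS, DMS alone, and DMS plus the highest adenine concentration, all at the same magnesium concentration.

When you look at the mutant, check its pattern without ligand. If it resembles the unliganded wild type and stays unchanged as adenine rises, that supports a specific binding defect. If it already looks different, the mutation may also have changed the fold, and any positions that are already unreactive can't report on binding.

Provided the wild type shows protection and the mutant stays flat, you have what you need. Describe the mutant as showing no detectable binding up to the highest concentration tested.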